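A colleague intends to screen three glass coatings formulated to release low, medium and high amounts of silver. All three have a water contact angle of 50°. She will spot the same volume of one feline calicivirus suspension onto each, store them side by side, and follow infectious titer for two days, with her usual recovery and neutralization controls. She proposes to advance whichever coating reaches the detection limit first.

Her design supports that choice. A survival ranking becomes hard to interpret when some coatings spread the inoculum more widely, since the amount of virus per wetted area then varies along with the material. Here the contact angle is 50° throughout, so equal volumes will occupy equal areas and start at equal density. With her controls in order, a survival gap reflects the coatings themselves. She should note the shared density, concentration × volume / wetted area, in her methods and carry out the screen with identical drops.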